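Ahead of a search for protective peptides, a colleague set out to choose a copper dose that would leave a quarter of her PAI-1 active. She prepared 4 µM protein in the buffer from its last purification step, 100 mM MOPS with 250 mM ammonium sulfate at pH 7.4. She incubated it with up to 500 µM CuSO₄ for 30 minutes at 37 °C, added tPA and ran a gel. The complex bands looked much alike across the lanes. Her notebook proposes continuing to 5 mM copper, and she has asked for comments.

She should lower the salt before raising the copper. Ammonium sulfate preserves active PAI-1, but it also suppresses the reaction she wants. The 30-minute midpoint lies above 1000 µM copper in 250 mM salt and near 150 µM in 100 mM, so similar bands are what her buffer would be expected to give. The repeat should go as follows.

1. Keep a 10 µM stock cold in the purification buffer. High salt is still useful here because it slows the spontaneous change to the latent form.
2. Prepare copper in 17 mM MOPS at five-thirds of each intended concentration, to give zero and 5–1000 µM final. Correct these solutions to pH 7.4, since copper can lower the pH by about 0.2 units.
3. Immediately before incubation, mix 20 µL of stock with 30 µL of each solution. This yields 4 µM PAI-1 in 50 mM MOPS and 100 mM ammonium sulfate. A slight dilution cannot be assumed to work.
4. Set up a parallel series at 250 mM salt to check that dilution really restores the response.
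5. Incubate every tube for exactly 30 minutes at 37 °C. The loss is kinetic, so changing the time changes the dose required.
6. Add equimolar tPA, run non-reducing SDS-PAGE and quantify the complex bands after subtracting background.
7. Divide each intensity by that of the copper-free tube incubated in the same buffer. Expect the low-salt control itself to lose about a quarter of its activity.
8. Plot the fraction against log copper and interpolate 0.25, which should require more than 150 µM. If the curve stays flat, recheck the final salt first.
9. Confirm the dose after the full cold hold, at the screening protein concentration, counting any salt the peptides bring.

The quoted midpoints rest on little replication, so her own curve should decide the dose.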